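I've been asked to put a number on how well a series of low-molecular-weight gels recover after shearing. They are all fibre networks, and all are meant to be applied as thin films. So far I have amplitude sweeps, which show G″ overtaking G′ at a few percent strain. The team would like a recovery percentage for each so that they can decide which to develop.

I could stop at 100% strain, since everything will be flowing by then. Yet a flowing gel may retain enough network to heal nearly completely, while several hundred percent leaves it barely recovering. Making a film is that severe.

So I'll break fresh portions at both 100% and 700% for 10 minutes, follow each for 50 minutes at the same linear strain, and run three cycles. I'll quote 100 × recovered G′ / initial G′ for both, check low values for slip, and choose mainly on the 700% result.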